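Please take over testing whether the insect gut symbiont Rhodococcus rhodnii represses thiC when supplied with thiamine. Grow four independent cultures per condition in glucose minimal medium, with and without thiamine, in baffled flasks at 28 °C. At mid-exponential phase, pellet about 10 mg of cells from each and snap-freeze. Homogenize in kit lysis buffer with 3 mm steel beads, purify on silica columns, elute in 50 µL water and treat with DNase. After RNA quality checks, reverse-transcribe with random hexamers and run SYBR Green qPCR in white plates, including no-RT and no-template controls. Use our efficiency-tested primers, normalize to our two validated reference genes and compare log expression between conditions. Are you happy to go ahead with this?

The comparison depends on having a real difference in thiamine supply and recovering representative RNA. Glucose minimal medium should provide the first, and reaching mid-exponential phase after several doublings should dilute modest carryover from the inoculum. Residual genomic DNA could mask repression, but DNase and the no-RT controls cover that. Random hexamers suit bacterial transcripts, and the validated reference genes address loading differences.

Bacterial thiC is often controlled by a thiamine pyrophosphate riboswitch, which can act on translation. An unchanged transcript level would therefore not exclude repression of the protein. That limits the interpretation of a negative result, but qPCR remains a sensible first test, particularly as poorly translated messages often decay faster.

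The extraction is more troubling. Rhodococcus has a tough envelope of peptidoglycan, arabinogalactan and mycolic acids, which ordinary kit lysis buffer opens poorly. Steel beads of 3 mm are suited to breaking up tissue, such as an insect gut, but your samples are pellets of cells roughly a micrometre across. A few large beads provide too few effective collisions to rupture them. Most cells would probably stay intact and be discarded with the debris, leaving little RNA, possibly drawn disproportionately from damaged cells. Your quality checks might reveal the poor yield, but only after the pellets had been used, and normalization cannot rescue a thiC signal near the detection limit.

I would go ahead with one change: replace the steel beads with roughly 0.1 mm zirconia/silica beads, and run a high-speed bead beater in short bursts in the lysis buffer, cooling on ice between them. I am quite confident that the original step carries a high risk of inadequate lysis, and the rest can stay as written.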